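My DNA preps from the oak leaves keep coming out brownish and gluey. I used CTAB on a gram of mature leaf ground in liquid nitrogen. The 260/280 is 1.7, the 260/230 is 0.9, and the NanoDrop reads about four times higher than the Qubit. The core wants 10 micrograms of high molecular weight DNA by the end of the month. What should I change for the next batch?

Your preps most likely carry oxidised polyphenols (brown) and polysaccharides (gluey), so wash these out before lysis.

1. Use young leaves if available, ideally kept dark for 48 hours.
2. Wash the frozen powder in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol. Spin at 3,000 g for five minutes and repeat until the supernatant is no longer viscous.
3. Lyse at 60°C in 15 mL CTAB buffer per gram, with 1.4 M NaCl, 2% PVP and 2% mercaptoethanol.
4. Extract twice with chloroform, treating with RNase between extractions, since RNA inflates NanoDrop readings.
5. Add isopropanol, spool the DNA and wash in 70% ethanol. Use wide-bore tips.

Trust the Qubit, aim for a 260/230 near 2, and check fragment length before pooling preps. If it's still gluey, isolate nuclei first.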